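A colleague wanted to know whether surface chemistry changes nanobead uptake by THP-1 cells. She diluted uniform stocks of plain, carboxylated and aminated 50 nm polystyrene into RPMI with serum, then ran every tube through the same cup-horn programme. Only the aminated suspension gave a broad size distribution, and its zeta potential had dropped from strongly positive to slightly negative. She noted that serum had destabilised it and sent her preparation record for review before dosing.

Treating every tube identically looks fair, but sonication can itself aggregate aminated beads in serum-containing medium while leaving the other two well dispersed. The charge drop does not settle the cause, because vortexed aminated beads also lose their charge yet initially remain mostly single. She should divide a fresh dilution, vortex one portion, sonicate the other, and size both immediately alongside blank medium. If only sonication broadens the distribution, she should omit it for those beads, since clumps could masquerade as a surface effect on uptake. The evidence is narrow, which makes checking her own beads worthwhile.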